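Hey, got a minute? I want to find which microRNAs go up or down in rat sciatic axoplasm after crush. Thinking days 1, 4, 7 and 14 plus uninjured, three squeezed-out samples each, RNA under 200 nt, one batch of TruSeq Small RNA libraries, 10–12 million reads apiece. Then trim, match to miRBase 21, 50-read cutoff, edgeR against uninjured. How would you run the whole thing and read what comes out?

TruSeq's ligation favours some microRNAs over others, sometimes enormously, so counts won't rank true abundance well. Could it fake an injury response? The bias would have to differ between groups, and you're comparing each sequence with itself in one library batch, so it largely cancels. I'd go ahead.

Use independent animals for replicates, take the same segment relative to the crush, and squeeze consistently, checking axoplasm purity with the usual glial and macrophage markers. Keep RNA input and PCR cycles equal, randomise processing order, and pool all fifteen libraries across lanes. Your depth is ample.

Trim, keep roughly 18–25 nt reads, and match to mature rat microRNAs. Require 50 reads in at least three libraries from any group, so induced species survive. Give edgeR raw counts, normalise with TMM, inspect replicate clustering, and contrast each day with uninjured at 5% FDR.

Read hits as changes in relative abundance. With three replicates, prioritise shifts of about twofold or more, especially across neighbouring days, and confirm your favourites by RT-qPCR.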